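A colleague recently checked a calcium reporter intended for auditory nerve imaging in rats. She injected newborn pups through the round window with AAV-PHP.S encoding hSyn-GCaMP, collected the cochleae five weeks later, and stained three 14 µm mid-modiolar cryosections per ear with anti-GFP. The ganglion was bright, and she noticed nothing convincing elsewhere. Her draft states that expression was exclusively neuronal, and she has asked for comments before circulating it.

Inner hair cells form a single row winding around the modiolus, so a thin mid-modiolar section catches only a few per turn. These slides therefore say little about them. Nor can the promoter support the claim: after neonatal delivery in gerbils, this capsid with hSyn can label most inner hair cells. Whether rats behave alike needs checking directly.

She should take additional fixed, decalcified cochleae and cut 220 µm vibratome sections perpendicular to the modiolus, choosing one per turn that contains an arc of hair cells and the neurons supplying it. After staining for GFP, calretinin and parvalbumin, she should clear the tissue and acquire confocal stacks of both regions. Calretinin also marks some neurons, so position must help identify hair cells.

Any hair cell brighter than the non-neural background mean plus two standard deviations counts as positive. The draft needs positive and total counts per 100 µm of row and per ganglion volume, with untreated rats for comparison. Until then, it can say only that neurons were labelled.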